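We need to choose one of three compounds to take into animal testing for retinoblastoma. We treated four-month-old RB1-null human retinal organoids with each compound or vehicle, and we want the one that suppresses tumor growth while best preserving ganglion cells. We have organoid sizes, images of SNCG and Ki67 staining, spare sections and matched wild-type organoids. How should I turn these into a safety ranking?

The usual ranking divides SNCG counts after treatment by counts in vehicle, but that can penalize your best compound. Tumor-like cone precursors also express SNCG, so killing them looks like killing ganglion cells, while an ineffective compound looks gentle.

Restain before ranking. Combine a nuclear dye, SNCG, Ki67 and a cone marker on every section, because identity must be settled within each cell. Another ganglion marker might share the problem. Try RXRγ, but if it labels wild-type ganglion cells, use CRX or OTX2. Confirm that your choice still labels tumor after treatment.

Through z-stacks, assign each SNCG-positive cell body to its own nucleus. Count cone-negative ones as candidate neurons and double-positive ones as cone-like. For each compound, calculate preservation as candidates per treated organoid divided by candidates per vehicle organoid. Percentages of all cells would shift merely because the tumor shrank. Judge tumor suppression separately, from cone-positive, Ki67-positive cells per organoid.

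This scoring has not been benchmarked. Report the double-positive share of SNCG cells in every arm, and check your leading compound by single-cell sequencing if you can.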